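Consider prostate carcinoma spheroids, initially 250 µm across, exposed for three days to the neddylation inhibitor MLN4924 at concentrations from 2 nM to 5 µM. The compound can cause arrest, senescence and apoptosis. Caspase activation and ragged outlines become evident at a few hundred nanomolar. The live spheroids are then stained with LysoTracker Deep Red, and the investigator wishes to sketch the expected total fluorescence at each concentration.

A hasty sketch puts a senescence peak where the signal may already have halved. Deep Red marks the living outer layers, so its total follows viable tissue. Arrest raises mean intensity only slightly while leaving spheroids smaller than controls.

Draw a curve descending from 100% of vehicle, with its midpoint near the ATP EC50. Without ATP data, place it provisionally two- to fourfold below the midpoint for overt death. Confirm with ATP in the same wells, because the evidence is narrow and longer exposures could behave differently.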